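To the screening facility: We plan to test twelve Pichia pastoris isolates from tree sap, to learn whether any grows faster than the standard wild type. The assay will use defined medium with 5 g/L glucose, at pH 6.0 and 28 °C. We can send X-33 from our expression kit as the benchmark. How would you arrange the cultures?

Reply: Every ranking will depend on a commercial stock being normal in a respect you haven't tested. Established lines bring traits of their own, which are easily credited to something else. Hamster cells used as receptor-free controls, for instance, can take up targeted particles, probably through their own version of the receptor, and the signal gets called nonspecific.

Your benchmark's hidden trait is a weakness. In medium lacking amino acids it sets the bar too low, so unremarkable isolates could look like fast growers.

Although sold as wild type, X-33 makes histidine poorly because of a C557G change in His4. It also has over 70 other mutations from its parent GS115, which feeding won't repair. Please send the unmutagenized ancestor, Y-11430 (CBS7435), as the benchmark. If you want X-33 included, we will give every strain 40 mg/L L-histidine in both preculture and assay, and check that 80 mg/L makes X-33 no faster. We will then rank your isolates against Y-11430, using exponential rates from hourly readings.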